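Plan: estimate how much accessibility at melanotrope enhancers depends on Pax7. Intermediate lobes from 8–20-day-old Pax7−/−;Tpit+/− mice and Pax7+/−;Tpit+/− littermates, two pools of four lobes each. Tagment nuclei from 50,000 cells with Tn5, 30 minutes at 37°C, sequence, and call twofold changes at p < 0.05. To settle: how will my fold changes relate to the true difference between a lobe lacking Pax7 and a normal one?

The controls have one working copy each of Pax7 and Tpit, so might their enhancers already be partly closed? To matter, that would have to remove much of their accessibility. One copy of either gene supports essentially normal melanotrope development, whereas losing Pax7 entirely changes the cells' identity. Tpit dosage is also matched between groups. Any small Pax7 dosage effect would only shrink the contrast slightly, against enhancers that go from open to nearly closed.

My fold changes should therefore be a good approximation of the true difference from a normal lobe. With two pools per genotype, strongly Pax7-dependent enhancers should show clear losses, while estimates near the twofold cutoff will be less precise.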